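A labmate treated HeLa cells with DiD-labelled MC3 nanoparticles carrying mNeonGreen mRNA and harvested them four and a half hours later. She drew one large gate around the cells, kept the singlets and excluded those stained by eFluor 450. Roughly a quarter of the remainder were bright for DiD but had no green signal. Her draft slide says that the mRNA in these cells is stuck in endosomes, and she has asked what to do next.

Most people would next try an agent that promotes endosomal escape, but that assumes these cells are healthy. MC3 particles can quickly damage cells, lowering forward scatter and nearly abolishing expression while uptake looks normal. eFluor 450 can pass about half of such cells as live. She should first back-gate the non-green quarter onto scatter and stain unfixed, treated cells with propidium iodide and Annexin V, using non-fluorescent particles in parallel wells if colours clash. Low-scatter, stain-positive cells should be reported as damaged. Her explanation remains possible for unstained cells in the main population.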